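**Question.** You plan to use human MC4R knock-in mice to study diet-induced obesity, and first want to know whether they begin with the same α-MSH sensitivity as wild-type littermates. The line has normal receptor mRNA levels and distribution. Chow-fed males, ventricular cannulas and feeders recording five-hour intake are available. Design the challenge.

**Model answer.** Faulty transcription of the inserted gene is the obvious concern, but the normal mRNA pattern answers it.

What remains is that sensitivity must be inferred from a response with an upper bound. Conditions that are too favourable let weak and strong systems both reach it. Thus cold detergent leaves loosely and tightly associated proteins alike in membrane rafts, whereas moderate warmth can separate them.

A customary nanomole injection would be the cold extraction. The knock-ins would appear normal, and an existing deficit might later be blamed on diet. Their reduced sensitivity is detectable around 40 pmol of α-MSH but masked around 200 pmol.

I would pilot three- to fivefold steps in littermates to find the lowest reliable dose. Both genotypes would receive vehicle, that dose and fivefold more, provisionally 40 and 200 pmol, two hours before darkness. I would then test baseline-normalized intake for a genotype-by-dose interaction.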